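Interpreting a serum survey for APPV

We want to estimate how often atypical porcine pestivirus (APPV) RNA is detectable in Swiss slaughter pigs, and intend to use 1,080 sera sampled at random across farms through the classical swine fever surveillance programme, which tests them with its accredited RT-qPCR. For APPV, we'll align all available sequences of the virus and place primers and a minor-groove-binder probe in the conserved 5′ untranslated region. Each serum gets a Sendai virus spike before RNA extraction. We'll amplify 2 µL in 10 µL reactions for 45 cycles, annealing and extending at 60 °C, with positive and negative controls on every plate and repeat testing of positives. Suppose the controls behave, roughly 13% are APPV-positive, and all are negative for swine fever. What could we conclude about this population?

The estimate depends on how well the controls represent APPV in field sera. The Sendai spike shares each sample's extraction and inhibitors, so its recovery argues against technical false negatives. It does not share the serum's storage history or APPV's primer sites, so losses from those sources would not cancel. Viral RNA is reasonably stable in properly frozen serum, however, and modest degradation would mainly remove samples already near the detection limit.

Swiss strains could also differ from the positive control and the aligned sequences, which matters because minor-groove-binder probes are sensitive to mismatches. For the true detectable fraction to be double the estimate, half of the positive pigs would have to be missed. That is unlikely with a conserved target chosen from all available sequences, although a small undercount is possible.

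In the other direction, ruminant pestiviruses occasionally infect pigs, but they are too divergent from APPV and too uncommon to plausibly supply about 140 positives. Clean negative controls and repeatable positives likewise argue against sporadic contamination or late-cycle noise.

The supported conclusion is that about 13% of the sampled slaughter population has detectable serum APPV RNA, with a rough 95% interval of 11–15%, wider if several pigs came from each farm. APPV is therefore common and probably endemic, while the separate accredited assay gives no evidence of classical swine fever. The figure describes RNA detection at slaughter and does not measure lifetime exposure, the proportion of infected farms, or disease.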